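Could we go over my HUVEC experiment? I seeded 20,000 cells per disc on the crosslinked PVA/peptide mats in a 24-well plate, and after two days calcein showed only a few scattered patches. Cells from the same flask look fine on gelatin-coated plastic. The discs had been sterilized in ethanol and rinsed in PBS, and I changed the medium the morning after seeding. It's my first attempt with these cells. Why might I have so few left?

Most likely they never attached firmly and left with the medium change, since PVA is poorly adhesive and peptide can be buried or washed out.

- To improve attachment, coat with fibronectin at 10 to 20 µg/mL for an hour.
- Cells may have slipped around the discs, so check the plastic underneath. Weight discs with sterile rings and seed in 50 µL, topping up after one to two hours.
- If the peptide is blended into HCl-cured PVA/poly(acrylic acid)/glutaraldehyde and tolerates alkali, limit leaching by soaking fresh mats in 1 M NaOH for 12 hours before any rinse or quench. Wash with medium until the pH recovers.
- Residual crosslinker or ethanol could be toxic. Quench any glutaraldehyde with 0.1 M glycine, wash well and soak overnight in medium.

Next time, compare coated and uncoated discs by live/dead staining at four and 24 hours. Rescue by fibronectin points to adhesion, while death of your gelatin controls in disc-soaked medium indicates toxicity.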